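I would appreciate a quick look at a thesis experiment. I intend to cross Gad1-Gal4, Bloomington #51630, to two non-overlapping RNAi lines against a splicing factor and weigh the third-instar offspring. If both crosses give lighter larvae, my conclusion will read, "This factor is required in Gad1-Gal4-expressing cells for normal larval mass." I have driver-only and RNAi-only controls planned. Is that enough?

Yes, that design supports that sentence.

Trouble with this driver begins when people translate its name into "GABAergic neurons", or assume that a matching VGAT-Gal4 phenotype comes from the same cells. The two third-instar patterns coincide only partly with GABA staining, and they differ in that the characterised VGAT-Gal4 line takes in the growth-regulating insulin-producing cells. Claims about cell identity therefore need further mapping.

Your conclusion names the cells by the driver itself. It asserts nothing about their transmitter or identity, so an ordinary controlled knockdown is the right evidence.

Set up the experimental and control crosses together, using timed egg collections and equal larval densities on the same food at the same temperature. Use several independent vials for each genotype, and confirm that the RNAi reduces its target. At a matched stage, separate the sexes, rinse and dry the larvae, and weigh them blind to genotype. Compare each knockdown with both of its parental controls.

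If both hairpins lower mass, put the sentence in your thesis exactly as written.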